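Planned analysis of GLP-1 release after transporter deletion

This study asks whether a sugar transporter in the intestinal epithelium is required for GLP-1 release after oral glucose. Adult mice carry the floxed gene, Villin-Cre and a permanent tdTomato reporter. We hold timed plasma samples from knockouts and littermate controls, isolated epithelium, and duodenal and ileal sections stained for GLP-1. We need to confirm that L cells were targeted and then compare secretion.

A hasty comparison of plasma values could mistake incomplete targeting for a dispensable transporter, or fewer L cells for weaker secretion. Routine epithelial checks will address both risks.

A further concern arises with BAC proglucagon-Cre, which also recombines in hormone-negative villus mesenchyme after birth and calls for vimentin, α-smooth muscle actin and separate lamina propria counts. These mice carry Villin-Cre, whose intestinal activity is epithelial, so that additional work is unnecessary.

For each mouse and region, a blinded observer will calculate coverage as tdTomato-positive GLP-1 cells divided by all GLP-1 cells. The observer will also count L cells per millimetre of epithelium. We will confirm loss of the transporter transcript in the isolated epithelium.

We will then calculate each animal's baseline-subtracted area under the GLP-1 curve and report the difference between genotypes with its confidence interval. Reduced release with preserved L-cell numbers will support a requirement for the epithelial transporter. The conclusion will apply to the epithelium as a whole, since enterocytes also lose the gene.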